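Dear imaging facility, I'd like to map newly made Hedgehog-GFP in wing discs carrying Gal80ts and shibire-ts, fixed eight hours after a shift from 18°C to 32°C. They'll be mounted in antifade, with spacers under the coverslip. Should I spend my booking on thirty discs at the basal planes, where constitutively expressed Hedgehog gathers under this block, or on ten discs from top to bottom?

Squashing is the usual fear when depth matters, but your spacers should prevent it. What catches our attention is that the basal window was chosen from tissue with a different past. A system that has been filling for days holds both older material and more of it than one just switched on, so the two needn't look alike when removal stops.

The basal signal you cite comes from discs that had a gradient before the block, and it probably reflects old protein relocating or the higher dose. Yours will start essentially empty. Thirty basal scans would miss much of your signal, and could persuade you that little new Hedgehog leaves its source.

Please book the ten complete stacks. Hedgehog's location after a Dynamin block depends on how it was expressed: long-standing expression loads the basal membranes, but induction at the time of the block gives discrete puncta, biased apically, with no basal buildup. That bias is only qualitative, and some puncta are basolateral, so we wouldn't substitute an apical window either.

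We'll take sections about 0.5 µm apart through the whole epithelium and the lumen, watching for overlying peripodial cells that may express the construct. Bring uninduced discs for setting thresholds, and a few unblocked and constitutively expressing ones for comparison. We'll then pick display planes from XZ projections, expecting to feature apical and subapical levels.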